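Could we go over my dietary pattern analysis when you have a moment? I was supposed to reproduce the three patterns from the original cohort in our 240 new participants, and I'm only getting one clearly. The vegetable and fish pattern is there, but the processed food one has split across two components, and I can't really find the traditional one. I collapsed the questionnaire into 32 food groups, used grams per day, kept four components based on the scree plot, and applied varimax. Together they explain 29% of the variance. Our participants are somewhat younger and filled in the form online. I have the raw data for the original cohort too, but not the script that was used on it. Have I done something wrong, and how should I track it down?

Probably not. My best bet is that keeping four components, where the original had three, has split the processed food pattern. Different preprocessing comes next, followed by sampling noise and a real difference in diet. Having the original data lets you separate these.

1. Refit your data with three components and varimax. If the processed foods reunite, that part is solved. Check the number with parallel analysis, since scree plots are often ambiguous. Your 29% explained variance is ordinary for dietary data.

2. Run your script on the original cohort. If it recovers the published loadings, your pipeline is sound. If not, match their food groups first, then try energy adjustment, log transformation, servings instead of grams, and their exclusions for implausible intake, one at a time. Make sure you're using the correlation matrix, or drinks can dominate through sheer weight. The authors may also still have the script.

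3. Check the online export. Look at frequency codes, portion sizes, and whether skipped items became zeros. Comparing each food group's median and percentage of nonconsumers between cohorts should expose most coding errors.

4. See what 240 people can recover. Draw 500 samples of that size, with replacement, from the original cohort. Fit three components, Procrustes-rotate to the original solution and calculate Tucker's congruence, then do the same for your cohort. Values from about .85 indicate fair similarity, but if the traditional pattern often vanishes in those samples, its absence in yours says little.

5. Repeat with samples matched to your age distribution. If the traditional pattern fades, age is a likely explanation. If yours still agrees less well, the difference could be dietary or due to the online form, and these data may not separate the two.

Separate PCAs each fit their own noise, which can hide a shared pattern. If the result stays borderline, standardize within cohort and fit both jointly (simultaneous component analysis), forcing zero to three patterns to have identical loadings. Losing little explained variance in either cohort supports sharing, though merely similar patterns can pass too.

Whatever you find, you can score your participants using the original cohort's scoring weights, means and standard deviations. That gives you all three patterns on a comparable scale, provided you report which ones also emerged independently.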